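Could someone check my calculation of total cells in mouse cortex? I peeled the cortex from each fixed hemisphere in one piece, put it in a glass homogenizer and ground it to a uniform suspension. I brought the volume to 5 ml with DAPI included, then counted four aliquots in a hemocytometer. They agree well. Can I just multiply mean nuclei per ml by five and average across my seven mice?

Multiplying concentration by volume is the standard calculation, and its weakness is that it misses anything lost before homogenization. That matters when fixed cortex is sectioned and dissected into many small regions. The summed counts can then be roughly 25-30% low despite excellent agreement between aliquots. In that situation, you would count the opposite cortex intact and scale each region by intact total / regional sum.

Your cortex went into the homogenizer in one piece, so those sectioning and fragment-handling losses don't arise. Go ahead with your calculation. Applying a sectioning correction would inflate your answer.

For each mouse, convert the chamber counts to nuclei per ml, including any further dilution, and multiply by 5 ml. Then report the mean and spread across the seven animals, treating the aliquots as technical replicates. Make sure the suspension was well mixed when sampled. State that the totals are per hemisphere, and describe your cortical boundaries and whether white matter was included, so that readers can compare your numbers with equivalent counts.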